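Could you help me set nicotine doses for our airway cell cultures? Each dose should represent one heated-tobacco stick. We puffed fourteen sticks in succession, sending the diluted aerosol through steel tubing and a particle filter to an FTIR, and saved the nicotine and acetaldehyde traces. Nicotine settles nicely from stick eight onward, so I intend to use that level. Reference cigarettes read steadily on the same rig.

Base the dose on your earliest sticks, provided the path started clean. Heated-tobacco condensate can accumulate in tubing and filters and absorb nicotine, making it read lower and later. Your plateau could therefore underdose the cells, however steadily cigarettes read.

For each stick, subtract acetaldehyde's peak time from nicotine's. Average yields from stick one, stopping before this lag grows or yield falls. That may leave three or four, but onset is poorly established, so follow your traces. Repeat with clean lines and fresh filters, and check against pad collection before fixing doses.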